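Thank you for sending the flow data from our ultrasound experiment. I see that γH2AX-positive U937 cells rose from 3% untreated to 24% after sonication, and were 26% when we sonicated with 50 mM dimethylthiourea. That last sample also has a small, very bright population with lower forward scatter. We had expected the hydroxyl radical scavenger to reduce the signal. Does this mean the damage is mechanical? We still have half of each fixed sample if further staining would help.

Not necessarily. Mechanical damage is plausible, but dimethylthiourea may miss radicals formed beside DNA, and γH2AX also rises during apoptosis. The small, very bright cells are probably apoptotic and could mask partial protection. Some scavengers also damage DNA themselves, though this varies with compound and cell type and needs checking in yours.

1. Regate the existing data on singlets, excluding debris and the bright population, and compare percent positive and median intensity.
2. Stain the remaining samples for γH2AX, cleaved caspase-3 and DNA content. If dimethylthiourea lowers γH2AX among caspase-negative cells without sub-G1 DNA, radicals probably contribute. No reduction is inconclusive without a scavenger-only control.
3. Next time, fix within 30 minutes and include unsonicated cells given dimethylthiourea for the same time, since 50 mM may be toxic. If γH2AX rises, lower the concentration or change scavenger. Confirm that it protects against X-rays or peroxide.

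For a firmer answer, compare argon-saturated medium with nitrous oxide-saturated medium, which suppresses radical formation while still allowing cavitation.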